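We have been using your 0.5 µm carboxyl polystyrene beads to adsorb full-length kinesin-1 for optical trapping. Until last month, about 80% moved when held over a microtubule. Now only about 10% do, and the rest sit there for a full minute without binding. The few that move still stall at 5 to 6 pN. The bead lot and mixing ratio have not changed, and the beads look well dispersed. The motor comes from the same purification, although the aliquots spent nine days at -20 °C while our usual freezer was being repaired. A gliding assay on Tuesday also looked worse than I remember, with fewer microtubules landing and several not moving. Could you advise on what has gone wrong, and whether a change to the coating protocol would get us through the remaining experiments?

Most likely, much of your kinesin lost activity at -20 °C. The poorer gliding points to the motor because that assay involves no beads, while the normal stalls show that the survivors still work. By Poisson statistics, falling from 80% to 10% means roughly 15-fold fewer active motors per bead.

A coating change may well get you through. Try 5, 15 and 30 times your usual motor concentration, keeping the casein or BSA blocking unchanged. For single-molecule measurements, aim for about 30% moving, which should take only three to four times as much.

If beads then stick without moving, inactive heads are interfering, as your stationary microtubules suggest they might. Bind the kinesin to taxol-stabilized microtubules with 1 mM AMP-PNP, pellet, and release with 5 to 10 mM MgATP and about 100 mM KCl. Spin again and titrate the supernatant onto beads that day. Confirm that speed, run length and stall force match your earlier data before pooling results.

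The quickest confirmation is to compare gliding with kinesin that stayed at -80 °C, borrowed if necessary. If both perform poorly, replace the ATP, buffer and microtubules. If the cleanup recovers too little activity, purify a new batch and snap-freeze single-use aliquots for storage at -80 °C, ideally split between two freezers.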